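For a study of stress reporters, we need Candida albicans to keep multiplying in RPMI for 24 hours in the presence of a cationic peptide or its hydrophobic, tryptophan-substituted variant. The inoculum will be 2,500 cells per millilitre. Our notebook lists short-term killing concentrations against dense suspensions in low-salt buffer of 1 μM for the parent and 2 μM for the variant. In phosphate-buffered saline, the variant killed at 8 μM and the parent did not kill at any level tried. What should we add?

Write the concentration giving 90% inhibition in medium as a product:

IC90 ≈ buffer value × (saline value / buffer value) × assay factor.

The middle term is the cost of salt. It is four for the variant and too large to measure for the parent, so no common multiplier is justified. The last term is below one, because a sparse inoculum exposed all day is easier to inhibit than a dense suspension is to kill quickly. It can plausibly cancel a factor of four.

The variant's IC90 may therefore be about 2 μM, and a routine tenfold increase would overshoot badly. A salt-sensitive parent can need roughly thirty times its buffer value. Taking a quarter to a half of each estimate gives 0.5 to 1 μM of variant and 8 to 15 μM of parent.

Few data support these factors. If possible, measure each IC90 with XTT across twofold steps from 0.4 to 100 μM under the reporter conditions, and take the same fractions. Before reading reporters, use an accompanying dilution plate to check that cells grew well, lagged controls and mostly kept intact membranes.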